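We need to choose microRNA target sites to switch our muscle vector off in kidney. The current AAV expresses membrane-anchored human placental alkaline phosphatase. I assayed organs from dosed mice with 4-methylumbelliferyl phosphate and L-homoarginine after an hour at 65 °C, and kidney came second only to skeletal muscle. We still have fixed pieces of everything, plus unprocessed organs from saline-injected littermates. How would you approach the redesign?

Assay the saline littermates and stain the fixed kidneys before you redesign anything. Your renal signal is probably background, since mouse kidney can retain high endogenous phosphatase activity despite heat and L-homoarginine. Target sites in the vector cannot silence the mouse's own enzyme.

Run all organs from several saline mice beside the dosed samples. Calibrate the slopes against placental phosphatase standards and express the amounts per milligram of protein. Then calculate the dosed mean minus the saline mean for each organ, with a confidence interval. The background is too poorly documented to borrow a value for it.

Stain whole pieces and sections from both groups, including a known positive muscle. If both sets of kidneys read similarly high and neither stains, drop kidney from the specificity comparison, give the reason, and shelve the redesign. Variable background can hide weak expression, so measure reporter mRNA if even a little would matter.

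Start selecting target sites only if dosed kidneys exceed saline kidneys and staining or mRNA confirms the reporter.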